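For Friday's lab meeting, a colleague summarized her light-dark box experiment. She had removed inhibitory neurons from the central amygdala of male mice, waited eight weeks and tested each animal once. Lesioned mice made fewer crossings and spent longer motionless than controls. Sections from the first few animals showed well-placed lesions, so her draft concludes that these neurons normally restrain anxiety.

**Review:** Good targeting does not secure that conclusion. Eight weeks without these neurons can leave mice epileptic, and entering a strange box may trigger a seizure. Both the event and its aftermath could reduce crossings.

Please retest the remaining lesioned and control mice in an unfamiliar box under video-EEG, recording from several days beforehand through transfer and testing. Align motionless periods with the traces, report seizure incidence, and show crossing rates with and without ictal and postictal time. For now, say that ablation reduced exploration and that seizures are a possible cause.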